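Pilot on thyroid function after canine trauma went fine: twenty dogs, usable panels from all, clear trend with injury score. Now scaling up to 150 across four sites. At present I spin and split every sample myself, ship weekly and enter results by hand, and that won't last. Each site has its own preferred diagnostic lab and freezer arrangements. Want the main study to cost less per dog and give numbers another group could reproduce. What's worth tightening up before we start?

The biggest gain is sending everything to one laboratory, because four local labs would make assay differences inseparable from site differences. Negotiate a price for all 150 dogs, ask for one reagent lot, and mix sites and injury scores within runs, with a pooled serum in each.

Next, fix the sampling window, since thyroid hormones change quickly after injury. Record injury and sampling times, and any steroids, anaesthesia, heparin or transfusion beforehand. Have the sites score the same few cases to check that they grade injuries alike.

Hand processing over with prelabelled barcoded kits and a one-page protocol: clot for 30 minutes, spin at about 1,500 g for ten minutes, and freeze two aliquots within two hours. Sites with minus 80 freezers can ship quarterly on dry ice, while those with minus 20 should ship monthly and avoid frost-free models. Keep the second aliquot back in case a shipment thaws.

Replace hand entry with REDCap or similar, importing laboratory files by barcode. Use the pilot to drop analytes that don't serve your main question, remembering that free T4 by dialysis is usually the dearest and can be run later on banked serum. If you keep it, thaw once and report the kit, reference interval and storage time, with dogs with low total T4 shown separately. The share of these with normal free T4 can differ greatly between laboratories. Yours may agree well, but check with spare pilot sera if you switch.

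Finally, preregister the analysis with site included, and put two or three dogs from each site through the whole process before opening recruitment, including one overnight admission.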